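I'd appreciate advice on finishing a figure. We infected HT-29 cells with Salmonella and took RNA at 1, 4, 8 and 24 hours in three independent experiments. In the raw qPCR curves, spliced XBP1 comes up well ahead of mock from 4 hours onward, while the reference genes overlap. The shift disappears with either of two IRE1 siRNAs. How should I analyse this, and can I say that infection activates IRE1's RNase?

Calculate spliced/total XBP1 for each infected sample and divide it by the same ratio in its time-matched mock. That standard comparison can carry your claim.

Splicing becomes unreliable as a guide to IRE1 when it stays flat during infection, since the joining enzyme RTCB may have dropped while the kinase continues signalling. Experience with this differs from lab to lab, so check in each model whether spliced product can form. Yours accumulates, which shows that cutting and joining are both happening in these cultures.

To finish, confirm primer efficiencies and single melt peaks, and document that both siRNAs depleted IRE1. Plot log2 fold changes for the individual experiments, with control siRNA and both knockdowns side by side. Treat each experiment as one replicate, and call the RNase active wherever the increase exceeds replicate variation and is lost on knockdown.

You can then write that infection induces IRE1-dependent XBP1 splicing from 4 hours. Describe the 1-hour sample simply as showing no detectable increase in splicing. This conclusion does not require a phosphorylation blot.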